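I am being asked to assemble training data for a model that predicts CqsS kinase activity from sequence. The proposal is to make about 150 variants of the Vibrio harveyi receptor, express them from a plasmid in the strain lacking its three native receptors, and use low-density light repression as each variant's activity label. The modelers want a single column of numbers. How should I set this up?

The model will learn whatever my labels measure. H324A and S374A would get wild-type scores, since both repress fully from a plasmid, yet their purified proteins autophosphorylate poorly. I would be teaching the model that damaging substitutions are harmless, and a test set labeled the same way wouldn't reveal it.

First I'll run wild type, S374A and dead N320A at native and reduced expression. I can't assume that less receptor will pull S374A away from wild type, but if it does, I'll screen there.

The bigger job is direct measurement. I'll purify as many dark variants as I can, label equal amounts with [γ-32P]ATP, and compare bands with wild type. If the controls never separate in cells, I'll use both low and millimolar ATP. Bands justify rough classes, so I won't present them as rates or as cellular activity. Bright variants need an expression check.

I'll deliver separate columns for repression and in vitro autophosphorylation. Dark variants that I haven't assayed will be labeled "active, level unknown" and kept out of the wild-type class.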